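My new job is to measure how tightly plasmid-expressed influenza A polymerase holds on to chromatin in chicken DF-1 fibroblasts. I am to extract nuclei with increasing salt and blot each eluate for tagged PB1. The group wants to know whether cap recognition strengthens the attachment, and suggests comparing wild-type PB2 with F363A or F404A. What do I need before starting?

Intact trimers won't be enough. In human 293T cells, F363A leaves one polymerase, and possibly others, assembled but largely detached from RNA polymerase II and about fourfold faster. I should check for that detachment in chicken cells. F404A looks normal there, yet still supports cap-dependent expression in another strain, so I can't assume it is defective.

I'll pull down PB1, including wild type and mock, and probe for PB2 and serine-5-phosphorylated polymerase II. Only mutants retaining both, and inactive in my own direct cap-binding and minigenome assays, will enter the salt series.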